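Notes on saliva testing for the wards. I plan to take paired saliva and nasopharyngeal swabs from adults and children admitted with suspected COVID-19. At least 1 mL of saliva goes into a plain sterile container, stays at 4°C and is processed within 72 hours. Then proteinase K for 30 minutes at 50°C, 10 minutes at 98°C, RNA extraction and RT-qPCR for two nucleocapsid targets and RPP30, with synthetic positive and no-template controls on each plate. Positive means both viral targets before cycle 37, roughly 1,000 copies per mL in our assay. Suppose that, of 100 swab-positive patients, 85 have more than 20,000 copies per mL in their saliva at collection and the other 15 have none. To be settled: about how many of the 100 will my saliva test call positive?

The 15 patients with no virus in their saliva should test negative, so my question is whether any of the other 85 could fall from above 20,000 copies per mL to below about 1,000. That needs a loss of more than twentyfold, or about 4.3 cycles, even for the weakest sample.

My samples spend up to three days in untreated saliva, which contains RNases, while my synthetic control does not, so storage losses won't cancel. RPP30 won't measure them reliably either, since human material need not decay as viral RNA does. But much of the viral RNA is protected within particles, refrigeration slows degradation, and short PCR targets survive partial fragmentation. I would need a half-life below roughly 17 hours, sustained over the full 72, to lose even a borderline sample. SARS-CoV-2 RNA in refrigerated saliva is generally much more stable than that, and I'd expect a shift of roughly a cycle or less.

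Saliva also differs from clean control material in its mucus, inhibitors and recovery through heating and extraction. If my 1,000-copy figure came from clean standards, the true limit could be somewhat higher. However, proteinase K thins the sample and digests nucleases, and extraction removes most inhibitors. Even a twofold storage loss combined with a threefold processing loss would leave more than 3,000 copies per mL.

I expect about 85 of the 100 to test positive, giving about 85% sensitivity against the swab. The misses will be the patients whose saliva contained no virus at collection.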